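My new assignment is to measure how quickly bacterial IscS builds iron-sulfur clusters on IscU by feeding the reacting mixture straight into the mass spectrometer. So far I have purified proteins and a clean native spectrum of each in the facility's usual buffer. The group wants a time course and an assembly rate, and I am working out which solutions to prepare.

The usual buffer is ammonium acetate, and here it would also be my reaction medium. It inhibits this assembly, however clean the spectra look, so I will prepare deoxygenated 200 mM ammonium formate, pH 8.0. Formate costs some activity too. Before interpreting any MS kinetics, I will therefore follow matched anaerobic reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Their initial slope ratio will estimate that cost. I will then check my MS curve against the optical one and label the rate as measured in formate.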